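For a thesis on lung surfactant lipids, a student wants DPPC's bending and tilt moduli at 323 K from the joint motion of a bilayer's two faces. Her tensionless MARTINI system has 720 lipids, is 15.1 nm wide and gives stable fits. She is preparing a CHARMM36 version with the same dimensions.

**1. What changes with the force field?**

The wavevector qd where leaflets decouple drops from about 1.1 to 0.82 nm⁻¹, lowering the fitting limit, 0.9qd, to 0.74 nm⁻¹.

**2. Would a long run in this box suffice?**

No. Its wavevectors, (2π/15.1)√(i² + j²) for integer i and j, include only two qualifying magnitudes, 0.42 and 0.59 nm⁻¹. She needs at least four.

**3. What should she do?**

To approach 5% precision, she should use about 1,800 lipids and plan microsecond-scale sampling. She should fit qd together with both moduli, then recheck the count.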